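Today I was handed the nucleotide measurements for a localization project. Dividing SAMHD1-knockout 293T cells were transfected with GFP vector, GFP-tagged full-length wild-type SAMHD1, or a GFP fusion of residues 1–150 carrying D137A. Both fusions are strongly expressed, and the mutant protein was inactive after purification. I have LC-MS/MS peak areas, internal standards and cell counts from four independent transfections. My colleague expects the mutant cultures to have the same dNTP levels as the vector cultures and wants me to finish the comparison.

D137A makes me pause. In full-length SAMHD1, that substitution impairs allosteric activation but leaves the catalytic machinery in place. Such a protein can appear inactive in a tube and still partly deplete dNTPs when overexpressed, which is why it needs a catalytic mutant such as D207N beside it as the null.

This construct ends at residue 150, however. It lacks most of the catalytic domain, including the metal-binding residues, so there is no active site for cellular conditions to rescue. The knockout cells also have no endogenous SAMHD1 for the fragment to influence. My colleague's expectation is sound, and I can run the ordinary comparison.

First, I will inspect the peaks and confirm that they lie within the calibration range. I will convert the ratios of analyte to internal standard into amounts and express those per million cells.

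Second, I will average any repeat injections, so that each independent transfection contributes one value per construct and nucleotide.

Third, I will check that full-length wild type lowered the pools relative to GFP alone. That tells me the experiment could detect depletion.

Fourth, I will compare the fragment with both controls, pairing samples from the same transfection day and reporting differences with confidence intervals. I expect it to sit with GFP alone. I will look at the width of the interval before calling the two similar, since noisy data could conceal a difference.

Last, I will plot the individual values. Results with SAMHD1 variants are mixed from lab to lab, so I want to see the prediction hold in our own samples. If the fragment departs from vector, I will check sample identity, cell counts and culture health. Otherwise, I will report that it does not deplete dNTPs, with no further constructs needed.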